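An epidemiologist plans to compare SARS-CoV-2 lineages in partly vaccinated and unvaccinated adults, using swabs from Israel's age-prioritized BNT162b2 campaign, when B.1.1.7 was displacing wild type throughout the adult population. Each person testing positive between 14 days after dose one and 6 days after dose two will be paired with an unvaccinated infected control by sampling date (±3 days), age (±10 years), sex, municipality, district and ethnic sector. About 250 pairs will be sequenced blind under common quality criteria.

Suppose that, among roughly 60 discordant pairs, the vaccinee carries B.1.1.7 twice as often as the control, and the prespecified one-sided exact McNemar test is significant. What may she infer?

A virus reaching one of these adults comes from the mixture circulating among that person's contacts. Vaccinees may be slightly older than their controls, but age can confound the comparison only if it also predicts lineage. A residual gap of a few years would have to double the odds of encountering B.1.1.7 within the same municipality, sector and week. With the lineage spreading throughout the adult population, that is implausible.

Calendar time does predict lineage. However, at a rough growth advantage of 0.1 per day, even a full three-day offset in every pair would shift the odds only about 1.35-fold, and actual offsets should be smaller and run both ways.

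Once in the airway, the virus replicates for roughly five to ten days before being swabbed. It therefore usually met developing first-dose immunity, even when detected after dose two. The earliest cases met little immunity, which would tend to dilute a difference. Its lineage remains unchanged through incubation, transport and sequencing.

She may infer that B.1.1.7 is over-represented in infections of partly vaccinated adults, with a matched odds ratio of about 2 (40 versus 20 pairs, with a rough 95% interval of 1.1–3.6). This supports weaker protection against B.1.1.7 than against wild type during that window. Because everyone sampled was infected, it gives no absolute vaccine effectiveness, and it does not establish reduced protection after full vaccination.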